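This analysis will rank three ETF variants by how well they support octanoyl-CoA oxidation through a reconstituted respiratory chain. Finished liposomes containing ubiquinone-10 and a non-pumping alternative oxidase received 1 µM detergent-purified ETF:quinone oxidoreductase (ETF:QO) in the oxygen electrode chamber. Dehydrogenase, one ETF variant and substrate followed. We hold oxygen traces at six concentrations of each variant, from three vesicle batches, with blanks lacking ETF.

The terminal oxidase pumps no protons, and the readout is oxygen consumption, so nothing measured here depends on a proton gradient. Adding ETF:QO to finished vesicles becomes a problem when they must make ATP. From roughly 0.5 µM it can impair synthesis, probably by causing proton leak, and it should then be incorporated before detergent removal. Directly added enzyme still transfers electrons, which is all this comparison requires. We will therefore analyse the traces as collected.

1. We will fit the initial linear portion of each trace after substrate addition and subtract the slope of its ETF-free blank.
2. Corrected rates will be expressed as oxygen consumed per minute per milligram of lipid.
3. Within each batch, we will fit v = Vmax[ETF]/(Km + [ETF]) for each variant. If rates do not approach saturation, we will report only the initial slope against ETF concentration.
4. Variants will be ranked by Vmax/Km, or that slope, with batches treated as replicates.

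The constants will be reported as apparent values, since other enzymes in the chain may limit the rate.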